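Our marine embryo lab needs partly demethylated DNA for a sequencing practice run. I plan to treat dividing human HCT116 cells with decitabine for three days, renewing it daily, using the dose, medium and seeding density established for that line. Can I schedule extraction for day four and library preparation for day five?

Your calendar depends on a drug delivering an effect that someone else established, which is risky when the recipe crosses into a different species or stage. Invertebrate embryos show how risky: decitabine blocks cleavage in Owenia, zebularine lowers its methylation by only about 4%, and both are toxic in Nematostella. Work on those animals starts with a comparison of compounds, including GSK-3484862, and direct methylation measurements.

Your recipe, however, is staying in the human line and culture conditions for which it was developed. Decitabine enters DNA during replication and traps methyltransferases, and its demethylating action in dividing HCT116 cells is well established. You needn't set aside time for a compound screen. Treat as written, extract on day four, and make the libraries on day five.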